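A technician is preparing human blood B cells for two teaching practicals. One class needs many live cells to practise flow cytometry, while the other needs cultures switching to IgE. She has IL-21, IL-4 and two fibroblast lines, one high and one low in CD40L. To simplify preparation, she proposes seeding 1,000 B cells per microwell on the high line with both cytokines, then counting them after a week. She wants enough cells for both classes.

1. What should change for the cytometry class?

She should leave out IL-4. With IL-21 present, as little as 1 ng/mL can reduce survival and cell output.

2. Which feeders suit the IgE class?

She should seed about 4,000 low expressers per well. Switching requires IL-4, whose early toll grows with CD40L expression, whereas plentiful weak feeders support expansion.

3. How can she check that her lines behave this way?

Few clones have been characterised, so she should compare both lines with and without IL-4, measuring viability and live numbers after a week.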